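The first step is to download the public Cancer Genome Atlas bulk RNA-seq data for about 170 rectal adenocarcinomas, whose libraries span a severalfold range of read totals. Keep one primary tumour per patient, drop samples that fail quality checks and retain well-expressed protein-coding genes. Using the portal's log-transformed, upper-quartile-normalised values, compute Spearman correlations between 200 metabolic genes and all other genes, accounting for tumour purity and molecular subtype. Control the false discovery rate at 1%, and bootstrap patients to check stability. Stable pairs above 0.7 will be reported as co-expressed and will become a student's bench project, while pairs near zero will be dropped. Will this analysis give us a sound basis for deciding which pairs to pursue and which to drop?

Your severalfold range in read totals matters more than it first appears. Pure counting noise is a small worry, because well-expressed genes still collect hundreds of reads in shallow libraries, which barely disturbs their ranks. Sample size is also adequate. With about 170 patients, a correlation near zero has a standard error of roughly 0.08, so chance will hardly turn zero into 0.7, even across millions of pairs. Purity and subtype could link unrelated genes, but you already account for them.

Normalisation is harder to dismiss. Upper-quartile scaling divides every gene in a sample by one number, which works only if all genes rise in proportion to it. These tumours were processed on different plates at different times, so depth can travel with differences in library preparation and sequencing that affect genes unequally. Some genes are then overcorrected and others undercorrected, leaving a technical trend that neither logarithms nor ranks remove.

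Suppose that trend explains 70% of the variance in each of two unrelated genes. If it pushes them the same way, they correlate at about 0.7. Now suppose it explains 40% in two genes whose biological correlation is 0.7, but pushes them in opposite directions. Biology contributes 0.6 times 0.7, or 0.42, the artefact subtracts 0.4, and you see almost nothing. Both errors would pass your safeguards, since false discovery control tests whether an association exists, whatever its cause, and every bootstrap sample inherits the same bias.

As it stands, I would not use this analysis either to pursue or to drop pairs. I think the risk of distortion is substantial, though I cannot say how many pairs it affects. Start from raw counts and fit log library size and plate or sequencing batch gene by gene, alongside purity and subtype, before correlating the residuals. Then require each strong or near-zero result to hold within the larger batches of similar depth before it decides how your student spends their time.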